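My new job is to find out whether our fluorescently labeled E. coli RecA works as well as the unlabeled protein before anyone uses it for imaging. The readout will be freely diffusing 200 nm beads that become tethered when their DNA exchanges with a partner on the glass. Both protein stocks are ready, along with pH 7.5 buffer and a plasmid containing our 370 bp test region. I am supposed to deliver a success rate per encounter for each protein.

I can only detect a loss of activity if the unlabeled protein scores well above background. On a plain 370 bp duplex at this pH it would score almost nothing, and both stocks would look dead. The essential thing is to leave single-stranded DNA at both target ends, which should bring the reference to around 15%.

First, I'll design a 370-nucleotide strand with a 5′ anchor, complementary to the entire invader. A centered 290-nucleotide outgoing strand will leave 40 bases open on each side.

Second, I'll run a separate PCR for each of the three strands, using nested primers for the short one. Each unwanted strand gets a 5′-phosphorylated primer so that I can digest it with lambda exonuclease.

Third, I'll gel-purify the strands, anneal the target, and purify it on another gel before anchoring it. Any naked anchor strand could capture beads and flatter a damaged protein.

Fourth, I'll put beads on the invader's 5′ end and assemble filaments with 2 µM of either RecA, 2 mM ATP and a regenerating system at pH 7.5.

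Fifth, I'll film for 15 minutes and wash. My rate is the number of tethers remaining over the number of encounters exceeding 200 ms. About a third will probably fail to match a full-duplex motion standard, and I won't call those products.

Sixth, I'll size the run by dividing products wanted by encounters per field, efficiency and product fraction. Assuming 40 encounters per field, 70 products require 70 / (40 × 0.15 × 0.65), or 18 fields per protein. Those defaults are thinly supported, so my pilot will replace them.

Finally, I'll run no-RecA, ADP and heterologous controls, expecting a few percent at most, and verify release of beads carried on the outgoing strand. My report must note that tails may allow an annealing-based start, so a defect in invading intact duplex could go unnoticed.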